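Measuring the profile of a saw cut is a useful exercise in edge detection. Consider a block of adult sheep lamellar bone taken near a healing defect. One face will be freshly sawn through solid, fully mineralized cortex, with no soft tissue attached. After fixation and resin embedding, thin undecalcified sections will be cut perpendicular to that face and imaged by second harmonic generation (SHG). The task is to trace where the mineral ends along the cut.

SHG reports ordered collagen whether or not that collagen is mineralized. Its border therefore matches the mineral border only when no unmineralized collagen lies over the bone. On forming surfaces in healing sheep bone, deep osteoid adds around 8 µm of signal and can be brighter than the underlying tissue. Locating the mineral there calls for a check against a mineral map of the same section.

The face in this exercise passes through fully mineralized cortex and carries no soft tissue. Collagen and mineral end together where the saw passed, and the nearby defect does not change that. A separate mineral image would add work without moving the line.

Acquire an unsaturated image that includes both the cortex and the empty space beyond the face. Estimate background from that space, choose a threshold that retains the dimmer lamellae, and follow the outer limit of the signal along the sawn surface. Convert pixels to micrometers with the microscope's calibration, and report this SHG contour as the mineral edge.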